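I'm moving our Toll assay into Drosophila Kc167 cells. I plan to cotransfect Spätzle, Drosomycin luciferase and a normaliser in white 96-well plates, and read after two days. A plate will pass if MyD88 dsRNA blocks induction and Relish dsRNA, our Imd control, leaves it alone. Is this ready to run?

Your acceptance rule trusts a knockdown to remove just the function that it's known for. Where machinery is shared, something else goes too, and the known function looks responsible. A double mutation used to remove lipid binding from the scaffold TKS5 also breaks its association with a membrane protein, so lipids wrongly appear essential for bringing it to endosomes.

If Relish similarly has a second job in your cells, sound plates will look Imd-driven and you'll reject them.

In S2 cells, Spätzle-induced Drosomycin reporter activity can require both Dorsal and Relish, while upstream Imd components are dispensable. Findings vary between labs, and for Kc167 this is only a suspicion, so run a pilot. Compare MyD88, Dorsal, Relish, Imd and Kenny dsRNAs with induced and uninduced GFP controls. Verify the last two against Attacin A induction by heat-killed E. coli. If they work there and spare the Spätzle response while Relish knockdown removes it, your cells share the requirement. Base your acceptance rule on Imd or Kenny instead.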